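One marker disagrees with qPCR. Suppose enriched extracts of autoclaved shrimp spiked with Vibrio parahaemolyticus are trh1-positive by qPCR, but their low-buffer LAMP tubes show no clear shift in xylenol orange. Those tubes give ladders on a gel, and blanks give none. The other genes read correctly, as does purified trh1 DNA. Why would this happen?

The target is amplifying and the dye is failing to report it. A trh1 set can do this in shrimp extract while passing your other checks. The cause is unsettled: weak amplification probably yields insufficient acid, but the extract's own buffering could also be responsible.

Find each gene's limit by colour and qPCR, using replicate shrimp spikes in tenfold steps from 1 to 10,000 CFU per 2.5 g, with unspiked controls. Incubating for 90 min is worth trying but unproven, so recheck limits and blanks afterwards. While trh1 colour lags, confirm all its negatives by qPCR.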